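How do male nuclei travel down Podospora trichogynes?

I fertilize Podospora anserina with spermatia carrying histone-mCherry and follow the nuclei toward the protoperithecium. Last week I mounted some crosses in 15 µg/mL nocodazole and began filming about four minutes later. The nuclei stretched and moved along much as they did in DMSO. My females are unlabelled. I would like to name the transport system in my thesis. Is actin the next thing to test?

Best answer: You have not ruled out microtubules yet. Your 15 µg/mL is about 50 µM, a budding yeast dose. Podospora bundles survive even 175 µM, and removing them immediately takes about 350 µM. Your nuclei may still have had tracks.

1. Make a 10 mg/mL (33 mM) stock in DMSO, warming gently if needed. The final DMSO percentage is 100 × final concentration ÷ stock concentration, so a 10 mM stock would give 3.5% at the dose you probably need.

2. For 350 µM, use 10.5 µL per mL of final mounting medium, and give controls the same 1.1% DMSO. Dilute just before use and look for crystals.

3. Confirm the dose before scoring anything. Mount tubulin-GFP females at 30, 50, 90, 175 and 350 µM, and take the lowest dose that clears bundles within your four minutes. Examine the trichogynes themselves, because their bundles are thicker than those of vegetative hyphae.

4. Cross your males with these females, mount about four hours after adding spermatia, and film both colours. Continued movement is inconclusive unless you can see that the microtubules are gone.

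5. Score the fraction of nuclei migrating, their leading-edge speed and their maximum length. Use whole recordings, since untreated nuclei also pause at septa. Expect arrested nuclei to stay compact and merely jiggle.

6. Test recovery after washout, because arrest could reflect toxicity. Look for leading edges following bundles in untreated cells, and test actin separately with 25 µM latrunculin B, confirming that the filaments disappear.

These doses rest on limited work with tagged tubulin, which might alter sensitivity, and other labs' results are mixed, so check them in your strain with step 3. The true minimum may lie between 175 and 350 µM. Longer incubations or growth assays may need far less and should be titrated separately.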